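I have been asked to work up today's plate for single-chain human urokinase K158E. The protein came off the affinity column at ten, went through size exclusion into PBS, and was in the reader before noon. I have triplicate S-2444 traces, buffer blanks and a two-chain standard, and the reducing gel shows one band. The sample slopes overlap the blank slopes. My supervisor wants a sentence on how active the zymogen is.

Could active enzyme have accumulated? That happens when urokinase sits uninhibited for days or weeks, even in the cold, because it apparently cuts its own precursor after residue 158 despite the mutation. This batch was purified and read in one morning, so there was no storage period and no reason to repeat the work with benzamidine. I will subtract the blank, normalize to the standard per mole of protein, and calculate an upper confidence bound from the replicates. My sentence will say that activity was undetectable and give that limit.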